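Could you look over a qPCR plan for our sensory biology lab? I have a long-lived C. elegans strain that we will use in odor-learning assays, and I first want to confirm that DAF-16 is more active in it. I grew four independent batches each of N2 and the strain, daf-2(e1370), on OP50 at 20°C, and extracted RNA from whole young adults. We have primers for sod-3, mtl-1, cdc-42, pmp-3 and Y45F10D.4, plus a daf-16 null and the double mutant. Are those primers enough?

Yes, they are. Relying on sod-3 and mtl-1 can mislead in sensory cilia mutants such as daf-10, where young adults leave both uninduced and mainly lower DAF-16-repressed genes. Your strain carries a mutation in daf-2, the insulin/IGF-1 receptor gene. That is the background in which these reporters are well established, so use the standard assay.

1. Check that your batches were matched by developmental stage. The mutant develops more slowly than N2, so equal hours on the plate need not mean equal stages.

2. Treat the RNA with DNase and reverse-transcribe equal amounts. Include controls without template and without reverse transcriptase.

3. Confirm that each primer pair gives one product and an efficiency near 100%. Check that your three reference genes are stable across genotypes.

4. Run all four biological replicates and average the technical wells. For each sample, calculate ΔCt as the target Ct minus the mean reference Ct.

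5. Subtract the mean N2 ΔCt from the mean mutant ΔCt to get ΔΔCt. The log2 fold change is −ΔΔCt. Do the statistics on ΔCt, treating each batch as one replicate, and report confidence intervals. Expect both genes to rise clearly, usually severalfold or more.

6. To attribute the rise to DAF-16, grow all four genotypes together. Compare daf-2 with N2, and the double mutant with the daf-16 null. The induction should largely disappear without daf-16, giving a significant interaction in a two-way ANOVA on ΔCt.

7. If neither reporter rises, check the genotype, incubator temperature, staging and RNA quality, because that would be unexpected for this strain.

A daf-16-dependent rise in both genes answers your question, and you need no further primers. If you later find a learning phenotype, test it in the double mutant before assigning it to DAF-16 as well.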